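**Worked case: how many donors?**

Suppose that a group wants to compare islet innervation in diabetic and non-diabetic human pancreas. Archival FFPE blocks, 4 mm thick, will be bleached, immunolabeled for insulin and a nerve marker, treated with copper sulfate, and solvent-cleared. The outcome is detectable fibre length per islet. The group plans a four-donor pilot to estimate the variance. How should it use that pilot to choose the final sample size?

A sample-size calculation inherits any distortion in the measurement, and this measurement follows a background treatment applied to labeled tissue. Such treatments may weaken the signal along with its surroundings. More replicates reduce random error, but cannot recover structures that have become invisible.

Copper is the treatment here, and thin nerve fibres are the vulnerable structures. Given after staining, it can suppress labeling in cleared blocks, probably through the bound fluorophores. Fibre lengths would be underestimated, and the pilot's mean and variance could both mislead. The size of the loss is uncertain, so no correction factor is available.

The group should therefore settle the order first, applying copper before immunolabeling. Bleached, washed blocks receive 10 mM copper sulfate in 50 mM ammonium acetate, pH 5, for three hours in darkness, followed by two one-hour PBS washes and an overnight wash. This single treatment lasts through weeks of staining and clearing.

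As laboratories' results disagree, the pilot should include matched untreated pieces and no-primary controls, imaged identically. After confirming that pretreatment lowers background and preserves background-subtracted signal at surface and centre, the group should calculate its sample size from the pretreated pieces.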